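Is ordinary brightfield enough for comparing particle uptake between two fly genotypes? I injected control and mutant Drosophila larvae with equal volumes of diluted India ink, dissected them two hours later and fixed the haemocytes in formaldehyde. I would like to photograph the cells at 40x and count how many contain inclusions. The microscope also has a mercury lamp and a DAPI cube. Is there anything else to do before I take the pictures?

Yes, brightfield is enough. An extra step is needed when the tracer is dietary silver, whose inclusions in fixed nephrocytes can be pale yellow until a brief, equal UV exposure turns them brown. Your tracer is India ink. Its carbon particles are already black, and their visibility does not depend on previous illumination, so the mercury lamp can stay off. Set the camera on a control, keep the lighting and exposure constant, and photograph several focal planes. Count both genotypes by the same rule, using uninjected larvae to judge any natural pigment.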